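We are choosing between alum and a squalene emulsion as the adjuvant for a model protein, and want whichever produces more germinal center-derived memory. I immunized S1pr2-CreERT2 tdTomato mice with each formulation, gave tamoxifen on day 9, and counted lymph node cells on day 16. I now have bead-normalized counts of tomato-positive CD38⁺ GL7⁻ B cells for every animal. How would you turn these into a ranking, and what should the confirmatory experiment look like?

Counts like yours arise when tamoxifen permanently marks cells expressing S1pr2, and some of those cells or their descendants become memory. The marked cells include both germinal center (GC) cells and activated B cells that never enter a GC. The second route can supply roughly half of labeled memory, and it continues late into the response. Your counts therefore rank total labeled memory, and an adjuvant could win without improving GC output.

Regating will not repair this. About half of GC-derived memory is unswitched and would vanish from an IgM⁻ IgD⁻ gate, while antigen probes may preferentially capture the other population. Build division tracking into the repeat.

1. Combine S1pr2-CreERT2 with Rosa26-LSL-ZsGreen, Vav-tTA, and Col1a1-tetO-H2B-mCherry. Drop tdTomato because it overlaps with mCherry.
2. Six days after immunizing, inject 2 mg doxycycline intraperitoneally. Provide 1 g/L in 5% sucrose drinking water for the next six days. With synthesis stopped, dividing cells dilute their mCherry twofold each time.
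3. Keep your day 9 tamoxifen gavage and day 16 harvest.
4. Exclude doublets, dead cells, and cells bearing CD4, CD8, NK1.1, or F4/80. Then gate B220⁺ CD38⁺ GL7⁻ ZsGreen⁺ memory, with no isotype or bait restriction.
5. Split that gate by mCherry, using the same mouse's follicular cells to define high and its CD38⁻ GL7⁺ CD95⁺ cells to define low.
6. Rank the adjuvants by the absolute number of low memory cells per mouse, and report high cells separately.

Describe the low cells as mostly GC-derived, because an adjuvant that drives strong extrafollicular division could blur the split. Not every lab sees the same pattern, so test it under both formulations. Look for nearly uniform dilution in GC cells, very little switching in high memory, and more mutations, CD80, and PD-L2 in low memory.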